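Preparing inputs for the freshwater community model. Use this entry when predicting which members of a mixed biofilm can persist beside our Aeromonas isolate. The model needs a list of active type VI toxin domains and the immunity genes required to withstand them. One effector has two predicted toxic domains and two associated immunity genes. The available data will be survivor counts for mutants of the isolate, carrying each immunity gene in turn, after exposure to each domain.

All the counts come from kin, but the predictions concern other species. An Aeromonas effector can require one immunity protein in kin and two in E. coli, so the model could score vulnerable neighbours as protected.

1. Accept pairs showing killing and rescue by just one gene, since these are direct evidence.
2. Flag any domain that spares unprotected kin, because it may still function.
3. Confirm its secretion and test its toxicity by expression in a second species, against a secretion-domain control. Wall enzymes need periplasmic targeting to reach their substrate. If it is harmless, check expression and keep the flag.
4. If it is toxic, remove the attacker's other antibacterial effectors to prevent masking, retaining immunity and structural genes. Identify them from wild-type and secretion-deficient secretomes, as annotation can miss one. Verify that killing disappears and the full effector restores it.
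5. Remap in the second species with this attacker and stronger induction (0.1% arabinose works), because internal expression doesn't prove killing on delivery.
6. Record results by prey and conditions, since susceptibility may not transfer. Enter domains still flagged as unknown, never as zero.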